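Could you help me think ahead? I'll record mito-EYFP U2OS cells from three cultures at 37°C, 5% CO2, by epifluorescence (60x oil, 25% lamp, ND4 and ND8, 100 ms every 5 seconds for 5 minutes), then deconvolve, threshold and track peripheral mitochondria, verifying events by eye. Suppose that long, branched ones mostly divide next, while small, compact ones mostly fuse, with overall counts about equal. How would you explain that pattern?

What I would actually be seeing is matrix EYFP, blurred by the optics and turned into outlines by a threshold. So I first ask whether the illumination could create the behaviour. ND4 and ND8 together pass one thirty-second of the light, which at 25% lamp is about 0.8% of full output, and roughly 60 exposures total only six seconds. That is gentle. Injury should also cause progressive rounding, stalled fusion and an excess of fission. Continued fusion of small mitochondria, with balanced counts, argues against damage large enough to drive this pattern.

Next I wonder what I would see if shape had no regulatory role. A long, branched object has more places to divide, while a very small one has little room to make two resolvable daughters, so its next event is more likely to be fusion. Some of the pattern therefore follows from geometry alone. That is a real explanation, though it means I cannot infer that mitochondria sense their size.

Thresholding could also join neighbours that merely touch and later separate them. Using the thin cell periphery and checking events by eye should remove much of this. Some contacts will still be miscalled, but persistent joining followed by movement as one object is unlikely to be mostly artefact.

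I would explain the result as normal fission and fusion holding the network near a steady size distribution. Long, branched mitochondria offer more sites for ER contact and Drp1 constriction, and dividing makes them smaller. Compact ones, often recent fission products, move readily, meet partners and rejoin the network. Each process supplies the starting material for the other, so the totals roughly balance. To see whether shape adds anything beyond available length, I would compare fission rates per micrometre of tubule.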